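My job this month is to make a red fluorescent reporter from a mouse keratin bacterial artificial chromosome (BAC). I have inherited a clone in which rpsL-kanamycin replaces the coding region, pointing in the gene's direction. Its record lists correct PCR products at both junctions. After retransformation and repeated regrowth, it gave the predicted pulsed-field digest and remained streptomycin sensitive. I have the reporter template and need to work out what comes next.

Records like these come from the first half of a two-step replacement. Recombineering inserts the cassette, kanamycin selects for it, and its rpsL gene makes an otherwise resistant host sensitive to streptomycin. Junction PCR locates the insertion, while the digest checks the rest of the BAC.

Cassette direction becomes a problem when the intermediate cannot propagate stably in E. coli. At human transthyretin, insertion along the gene has failed while the reverse works, for unknown reasons. That is evidence from only one locus, though it is enough that I would build both orientations if starting an untested one.

My clone, however, has already kept its digest and streptomycin sensitivity through retransformation and regrowth. That is the very test I would use to choose an orientation. Reversing the cassette would gain me nothing, so I will proceed as usual.

1. I will streak the stock with selection for both backbone and cassette, and confirm that my working colony is streptomycin sensitive.
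2. I will amplify the reporter so that it points in the gene's direction. The forward primer carries the 50 sense bases before the gene's start codon, and the reverse primer carries the reverse complement of the 50 after its stop codon.
3. I will restore and induce the recombineering functions, then electroporate the purified product alongside a control without DNA.
4. After recovery without kanamycin, I will plate on streptomycin plus the backbone antibiotic.
5. I will screen both reporter junctions by PCR, because damage to rpsL can also produce resistant colonies.
6. I will retransform a positive BAC into fresh cells to remove residual intermediate, and confirm kanamycin sensitivity.
7. Finally, I will repeat the pulsed-field digest, sequence the insert and both junctions, and freeze the verified clone.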